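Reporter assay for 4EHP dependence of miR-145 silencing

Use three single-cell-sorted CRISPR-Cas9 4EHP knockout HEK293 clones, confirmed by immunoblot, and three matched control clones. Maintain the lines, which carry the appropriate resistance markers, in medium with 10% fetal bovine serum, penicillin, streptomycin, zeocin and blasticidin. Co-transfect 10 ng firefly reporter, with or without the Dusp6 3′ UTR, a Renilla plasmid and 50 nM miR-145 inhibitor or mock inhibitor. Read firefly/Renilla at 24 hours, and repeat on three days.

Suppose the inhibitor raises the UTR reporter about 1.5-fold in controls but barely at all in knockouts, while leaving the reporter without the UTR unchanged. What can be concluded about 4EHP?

Let's imagine our conclusion proved wrong and ask what the controls missed. Mycoplasma is one candidate, since penicillin and streptomycin wouldn't prevent it and it can alter translation. But it would have to track genotype across six clones and selectively erase the inhibitor response of the UTR reporter. General effects largely cancel through Renilla normalisation and the mock comparison within each clone, and the reporter without the UTR doesn't move. That makes infection an unlikely explanation.

Could the knockouts simply have less miR-145 to inhibit? Clonal drift is unlikely to remove it three times, though 4EHP loss might affect its abundance. We would need a substantial fall, which we have no particular reason to expect. It bears on how 4EHP acts, and a miR-145 measurement would address it.

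So we can conclude that 4EHP is needed for most of the detectable miR-145 repression through the Dusp6 3′ UTR in these cells. A 1.5-fold rise corresponds to roughly one-third repression in controls, and we would expect the mock-treated knockouts to be already derepressed. Luciferase alone doesn't distinguish translational repression from mRNA decay, or extend the finding to other miRNA targets.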